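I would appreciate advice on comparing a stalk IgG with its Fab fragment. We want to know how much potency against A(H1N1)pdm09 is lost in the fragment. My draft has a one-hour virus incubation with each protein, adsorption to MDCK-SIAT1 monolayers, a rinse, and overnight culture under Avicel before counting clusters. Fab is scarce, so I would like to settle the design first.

Reserve enough Fab to dose the Avicel too. With certain A(H1N1)pdm09 viruses on these cells, at least one stalk antibody relies chiefly on being there, and rinsing it away inflates its EC50 around 3- to 17-fold. If your two proteins suffer unequally, your ratio will partly reflect the rinse.

Prepare eight threefold dilutions in triplicate, matched by molar binding sites, counting two per IgG and one per Fab. Preincubate for 1 h at room temperature, adsorb for 1 h at 37°C, and replace with 0.5% Avicel in EMEM containing the same concentrations. Stain nucleoprotein after 16 to 20 h and score clusters of at least five cells. Divide the Fab EC50 by the IgG EC50. This compares overall focus inhibition, including any effect on spread.

Overlay-only dosing matches continuous exposure for that antibody with some pdm09 viruses, but adds no potency. You would first need side-by-side EC50s within about twofold for each of your proteins. With so little Fab, skip that extra validation and dose both stages.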